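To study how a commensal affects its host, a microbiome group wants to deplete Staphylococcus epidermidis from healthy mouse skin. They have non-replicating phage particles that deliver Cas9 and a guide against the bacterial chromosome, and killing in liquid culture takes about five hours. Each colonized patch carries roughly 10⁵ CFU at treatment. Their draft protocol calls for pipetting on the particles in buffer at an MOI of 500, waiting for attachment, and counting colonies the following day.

**1. Why might this protocol miss the activity of working particles?**

Attachment and DNA injection are only the beginning. The cells must go on to build Cas9 and its guide, which they probably do poorly once dry. A little buffer lasts only about 15 minutes on skin, while these particles need hours to kill. Even a large excess may then leave counts unchanged. The group should deliver them in a hydrogel so that the bacteria remain wet.

**2. How should the treatment be carried out?**

First, test a sterile, water-based gel with no antimicrobial ingredients to make sure that particles and bacteria both tolerate it. Next, set the dose at MOI × CFU, which is 5 × 10⁷ particles. Delivering that in 10 µL takes a stock of 5 × 10⁹ per mL. Combine it gently with about 40 µL of gel close to treatment time. Make equivalent gels with non-targeting particles and with none, as added water may itself shift bacterial numbers.

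Anesthetize the mouse, apply the mixture by positive-displacement pipette, and spread it to the edges of the colonized area. Keep the layer wet while the mouse recovers singly in a cage free of loose bedding.

Above all, establish in a pilot that the patch is still moist at five hours. If it dries or is licked clean, use extra gel or a non-absorbent cover for all animals, and include bacteria recovered from covers in the counts.

**3. How should the outcome be judged?**

Depletion equals mean log₁₀ CFU for non-targeting particles minus that for targeting particles in the same vehicle. The approach has only limited support, from a temperate phage in S. aureus, and is untested for this species and for non-replicating particles. Adding both particle types in buffer checks whether gel helps here, though it cannot separate hydration from better retention. If depletion fails, verify moisture before altering the guide or dose.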